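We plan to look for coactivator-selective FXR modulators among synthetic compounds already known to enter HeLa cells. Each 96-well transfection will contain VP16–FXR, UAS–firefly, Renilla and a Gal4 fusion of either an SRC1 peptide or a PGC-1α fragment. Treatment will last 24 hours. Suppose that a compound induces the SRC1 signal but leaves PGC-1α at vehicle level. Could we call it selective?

Poor permeability is the standard explanation for a blank, but you know that your compounds get in.

My concern is that the claim rests on a negative from an incomplete assembly. Surrounding molecules often hold a protein in its productive arrangement, and without them a real interaction can slip below detection. Immunologists see something comparable with a malaria coat protein on beads. Antibody doses that do almost nothing there still get live parasites eaten by white cells, possibly because the intact surface presents the protein better.

In your wells, the incomplete assembly is FXR without a matching supply of RXR. The endogenous pool is probably too small. In this setup, obeticholic acid itself gives a weak SRC1 response and no apparent PGC-1α response, yet recruits both when RXR is added. Your assay could therefore create exactly the selectivity you hope to find.

Before making that claim, cotransfect RXR, which recruitment can depend on even though Gal4 brings the complex to the promoter. Start with about 5 ng of RXRα per well, fused to neither Gal4 nor VP16. Titrate it at constant total DNA, with strong and weak reference agonists, and fix the lowest dose giving clear responses with both coactivators. Call a compound a selective candidate only if PGC-1α stays flat in that mix while obeticholic acid induces it.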